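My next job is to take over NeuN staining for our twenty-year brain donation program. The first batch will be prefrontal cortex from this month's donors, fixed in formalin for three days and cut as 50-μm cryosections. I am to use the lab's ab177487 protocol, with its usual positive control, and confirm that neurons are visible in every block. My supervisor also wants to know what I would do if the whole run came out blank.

A collection this old makes me think about time in fixative. In free-floating prefrontal sections, ab177487 goes from strong staining at one year to virtually none at five, while ab104224 keeps working out to twenty. That pattern isn't uniform across labs, so for blocks from the old jars I would try both antibodies, with briefly fixed tissue alongside.

This batch, however, gets three days in formalin. The twenty years describe the program and have no bearing on these sections. Whatever long storage does to NeuN staining, it cannot have happened here, and I have no reason to buy another primary.

That also answers my supervisor. If everything were blank, positive control included, I would look for an ordinary technical fault. I would confirm the primary's dilution and storage, make sure that the secondary was anti-rabbit, check the retrieval buffer, and test the avidin-biotin complex and developer. Then I would replace whatever was faulty and repeat the run.

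I'll stain the batch with ab177487, following the protocol as written.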